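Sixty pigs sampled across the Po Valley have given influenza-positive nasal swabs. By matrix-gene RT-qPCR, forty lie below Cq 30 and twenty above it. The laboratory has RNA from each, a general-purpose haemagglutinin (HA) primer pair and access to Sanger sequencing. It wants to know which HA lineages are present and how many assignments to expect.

A sequence requires both enough template and primers that can extend on it. The matrix Cq measures template using a conserved gene, so it says nothing about primer fit on the much more variable HA.

Swine HA lineages have accumulated their own substitutions. A universal pair validated chiefly on avian viruses can therefore miss most swabs, even with abundant RNA. Adding degeneracy spreads the primer concentration over more variants, leaving less of each.

Variation within a lineage is smaller, so each lineage should get its own pair. Separately align current regional H3 and avian-like, human-like and pandemic H1. Choose nearly nondegenerate primers with well-matched 3′ ends, giving 180–230 bases across the cleavage site. Because any swab could hold any lineage, pool them at 0.2 µM each in one-step RT-PCR. Sequence the gel-purified products and compare with references.

Template now becomes the main limit:

Expected assignments ≈ 0.9 × (swabs below Cq 30) + (swabs above)/6.

That gives about forty here. The rates are provisional and mismatch is likely rather than proven, so check with known positives from each lineage.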